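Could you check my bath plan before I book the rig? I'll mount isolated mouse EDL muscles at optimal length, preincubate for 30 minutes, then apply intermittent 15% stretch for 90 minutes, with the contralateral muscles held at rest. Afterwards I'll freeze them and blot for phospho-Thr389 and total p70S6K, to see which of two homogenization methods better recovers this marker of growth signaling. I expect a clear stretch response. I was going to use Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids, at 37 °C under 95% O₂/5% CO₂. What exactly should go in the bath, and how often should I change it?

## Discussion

The comparison needs a real difference in Thr389 phosphorylation between stretched and resting muscles, so the first question is whether the bath could raise the signal on its own. Insulin or serum would do so, but neither is present. Amino acids support mTORC1 activity, yet at 1× MEM they should leave room for a mechanical response, and both muscles receive them equally. The same pairing accounts for the high glucose and for dissection effects.

The opposite danger is that stretch acts but the marker stays low. An oxygen-starved core could suppress mTORC1 at 37 °C, but mouse EDL is thin, passive stretch costs much less energy than repeated contraction, and two hours under continuous gassing is a modest demand. Standard MEM amino acid supplement lacks glutamine, but muscle carries its own pool and leucine is supplied, so that omission is unlikely to matter over this interval. Dephosphorylation after collection could erase the response, although prompt freezing and phosphatase inhibitors in both homogenization buffers are routine, and any remaining difference in recovery is what the experiment measures.

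None of these gives good reason to alter the plan, and a clear stretch response is likely. Go ahead with Krebs-Henseleit containing about 118 mM NaCl, 4.7 mM KCl, 2.5 mM CaCl₂, 1.2 mM MgSO₄, 1.2 mM KH₂PO₄ and 25 mM NaHCO₃, plus 25 mM glucose and 1× MEM amino acids, without insulin or serum. Keep it at 37 °C and pH 7.4 under continuous 95% O₂/5% CO₂. Replace it with warm, pregassed medium every 30 minutes, meaning at the end of preincubation and at 30 and 60 minutes of stretch, on the same schedule for both muscles.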